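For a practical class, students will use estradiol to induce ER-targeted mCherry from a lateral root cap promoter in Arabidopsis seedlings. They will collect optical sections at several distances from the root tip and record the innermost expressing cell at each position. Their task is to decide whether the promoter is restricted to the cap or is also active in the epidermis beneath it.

**1. The epidermis touches cells making ER-mCherry. Why does that matter?**

Such neighbors can show a faint nuclear and cytoplasmic halo, so counting red cells risks overstating the domain.

**2. What causes the halo?**

Free mCherry probably moves between cells, but this is unconfirmed, and its origin is unsettled.

**3. How should students locate the boundary?**

They should use ER-targeted CFP from the same promoter, choosing a clearly induced line and imaging wild type identically. Although faint expression could be missed, they should count only cells with clear ER signal above that background.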